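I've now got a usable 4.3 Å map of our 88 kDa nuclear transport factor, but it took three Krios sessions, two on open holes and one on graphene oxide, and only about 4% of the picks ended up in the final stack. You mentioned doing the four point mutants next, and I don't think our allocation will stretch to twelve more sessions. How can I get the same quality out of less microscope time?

My best bet is to improve the fraction of usable particles before booking more Krios time. Keeping 4% suggests damage at the air-water interface, although thick ice or overpicking can do the same.

First, trace the final particles back to their sessions and micrographs. If graphene oxide gave the most per hour and covers the views, use it throughout. If they cluster at one ice thickness, target only that. Also train Topaz on them and repick, then clean by heterogeneous refinement, since 2D classification can discard good particles at this size. If the open-hole classes lack a region seen on graphene oxide, though, remove the dominant partial classes and rerun 2D on the rest with more classes, which may uncover intact particles in views you need.

If the yield is poor everywhere, screen wild type on a 200 kV instrument with 0.01 to 0.05% fluorinated octyl maltoside or 4 to 8 mM CHAPSO, added just before plunging. CHAPSO usually needs several times more protein. Compare 2D classes from a few hundred movies each, and fall back on a rigid binding partner or Fab if nothing helps.

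For the mutants, use gold grids, thin ice and beam-image shift, and process live so you can stop when you have enough. Your wild-type map, low-pass filtered, gives you the starting reference.

You may not need all four, either. At 4.3 Å you will see domain movements but few side chains, so run binding and stability assays first and image the most informative mutant, aiming for one session.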